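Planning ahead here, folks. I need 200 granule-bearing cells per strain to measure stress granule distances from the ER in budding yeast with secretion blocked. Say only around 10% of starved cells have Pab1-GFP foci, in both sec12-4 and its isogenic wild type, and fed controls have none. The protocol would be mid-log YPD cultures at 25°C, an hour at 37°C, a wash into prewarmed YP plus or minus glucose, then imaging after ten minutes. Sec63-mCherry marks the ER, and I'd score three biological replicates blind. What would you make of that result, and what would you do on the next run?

Ten percent in both strains points toward something they share, since a secretion defect cannot explain a weak response in the wild type. Your fed controls get the same heat and wash, so their lack of foci argues against either being enough to produce granules. The foci would be starvation dependent, but something could be limiting them.

Ten minutes may simply be early, because Pab1 granules can keep accumulating well after glucose withdrawal. But you would see the same thing if the hour at 37°C had preconditioned the cells. That shift induces Hsp70 and Hsp104, which help disperse granules, so the step that blocks secretion could also blunt the response you want to measure. Every culture in your design gets that hour, and none of your controls could reveal the effect. Glucose carryover and YP autofluorescence could also lower the count, though both should affect unheated cells too.

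Had most cells formed granules, with fed controls still clear, you could have gone straight to distances. At 10%, you could reach your target by imaging about 2,000 cells per strain, but you would risk describing only the earliest or least protected responders. Blind scoring and replication would not remove that selection. Nor would equal frequencies show that secretion is irrelevant, since shared suppression could hide a difference.

I would make the next run a small wild-type pilot, splitting one culture between 25°C and 37°C for the hour, washing each into medium at its own temperature, and imaging at ten, twenty and thirty minutes alongside fed controls. If the heated cells catch up, use that later time for both strains. If only the unheated cells respond well, preconditioning or temperature itself is the likely limit, so cut the shift to the shortest that blocks secretion, as sec12-4 acts quickly. If both stay low, heat is not the main problem, and I would move to thorough washes and imaging in glucose-free synthetic medium. Save the three full replicates until that pilot has set the conditions.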